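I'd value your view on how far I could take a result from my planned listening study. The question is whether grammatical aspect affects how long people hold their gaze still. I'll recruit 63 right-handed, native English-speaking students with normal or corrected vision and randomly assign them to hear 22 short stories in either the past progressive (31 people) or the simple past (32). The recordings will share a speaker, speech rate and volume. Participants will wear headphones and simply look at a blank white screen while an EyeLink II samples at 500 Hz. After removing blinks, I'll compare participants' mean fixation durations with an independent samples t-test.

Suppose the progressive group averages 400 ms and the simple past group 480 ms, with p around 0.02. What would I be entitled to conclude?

If this result later proved wrong, where would I look? My first thought is that people differ considerably in habitual fixation duration, and each hears only one version. Perhaps the long fixators landed in the simple past group. But assignment is random, and that chance imbalance is exactly what the t-test allows for. An 80 ms difference at p around 0.02 implies a standard error of roughly 33 ms and a between-person standard deviation near 130 ms. With no effect, a gap at least that large would arise about one time in fifty. A baseline measurement would improve precision, but the inference doesn't require one.

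Next I would look at what randomization cannot balance, namely anything that travels with the recordings. Progressive forms add syllables, so at the same speech rate those stories will run somewhat longer. A mean duration doesn't accumulate with time, however. If the recordings were roughly a tenth longer, even extremely brief fixations would have to crowd that last stretch to pull a mean of 480 ms down to 400 ms. That is implausible as an effect of a little extra listening. The changed wording and rhythm are also part of how English expresses aspect, so they limit claims about mechanism without undoing the comparison.

I think you would be entitled to conclude that hearing these stories in the past progressive caused shorter average fixations than hearing them in the simple past, in this population and blank-screen setting. The estimate is 80 ms, with a rough 95% interval of 13 to 147 ms and a standardized effect near 0.6, so its size remains quite uncertain. That is reasonable evidence that grammatical aspect affects how long gaze stays still. It would not by itself show that listeners mentally simulate ongoing motion, or that the effect extends to other stories and speakers.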